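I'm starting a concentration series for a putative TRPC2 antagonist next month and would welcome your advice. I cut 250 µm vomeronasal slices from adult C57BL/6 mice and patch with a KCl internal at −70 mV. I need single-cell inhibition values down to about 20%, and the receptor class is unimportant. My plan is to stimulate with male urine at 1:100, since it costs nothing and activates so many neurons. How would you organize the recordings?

I would trade that high hit rate for a bigger signal. Even with KCl inside, urine will give you around 3 pA, leaving your lowest dose to be judged from a change of less than one picoampere.

Order some E1050 (17β-estradiol 3,17-disulfate) and use it freshly diluted to 10 nM. You can plan on approximately 500 pA from the apical neurons that recognize it, so 20% becomes a comfortable 100 pA. Those cells are scarce, perhaps a tenth at best and sometimes under a hundredth, so reserve days for screening.

Devote the first week to checking amplitude and stability. The large currents are documented only thinly, in InsP3 receptor mutants and partly with caesium internals, so your conditions may differ.

Then give each responder repeated 5 s applications in vehicle to learn its recovery time and rundown. Use enough repeats, n, that the coefficient of variation times √(2/n) falls below 0.07. Express each dose as 1 − I(antagonist)/I(vehicle) for that cell, and finish with washout. Call the fitted IC50 apparent until you test TRPC2 block directly.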